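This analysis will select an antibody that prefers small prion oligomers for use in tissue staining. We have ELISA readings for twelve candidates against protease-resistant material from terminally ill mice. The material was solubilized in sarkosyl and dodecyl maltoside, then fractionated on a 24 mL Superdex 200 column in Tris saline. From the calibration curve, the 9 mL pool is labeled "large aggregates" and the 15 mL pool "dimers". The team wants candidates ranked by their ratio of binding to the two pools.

Ranking will wait until sedimentation shows whether the pools differ in size. In detergent-free buffer, large prions can emerge near BSA, probably because they cling to the resin until micelles from the sample carry them off. A binding ratio could thus compare two pools of multimers that differ mainly in detergent content.

Late-disease, protease-resistant brain particles mostly range from hundreds of kilodaltons to megadaltons, depending on the laboratory. Small oligomers can dominate early-infection or freshly amplified material. Findings vary among labs, so test these particular pools.

1. Rename the pools by elution volume, and assay the full profile from before the void to well beyond the micelles.
2. Make the deciding measurement by running the load and both pools on iodixanol velocity gradients with monomer and size markers. Include a detergent-containing gradient, and match sample density to the top layer to avoid reaggregation at an interface. Dimers should stay near the top.
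3. Rerun the column with both detergents throughout. A late peak that moves to about 9–13 mL suggests adsorption and does not establish reassembly.
4. Before accepting any light-scattering mass, inject a matched detergent blank, and reject the protein assignment if the peak recurs. Micelles can vastly outnumber protein particles. Their concentration is (total detergent − critical micelle concentration) / aggregation number.
5. Compare signal before and after 300 kDa ultrafiltration, remembering that membrane binding also causes loss.
6. For approximate masses, centrifuge pools and standards without gradients at several forces for one duration. Find where the top-to-bottom supernatant concentration ratio reaches 0.5, fit log mass against log force for the standards, and extrapolate. Elongation and lipid probably make this an underestimate.

If both pools sediment as multimers, report that bound with source, stage and standards, and describe binding by elution volume alone. Minor oligomer populations would remain possible, but these ELISAs would not justify calling any candidate oligomer-specific.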